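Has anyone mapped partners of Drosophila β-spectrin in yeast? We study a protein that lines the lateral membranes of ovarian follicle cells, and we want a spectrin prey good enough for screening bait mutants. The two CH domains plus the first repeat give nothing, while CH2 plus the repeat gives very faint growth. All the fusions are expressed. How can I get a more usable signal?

Try moving the start into CH2. Its first helix can hold back binding in mammalian β-spectrins, so a tidy deletion of CH1 may leave your prey largely switched off.

Align the fly protein with mouse βII-spectrin and begin at the equivalent of residue 185, just after that helix. Keep your present endpoint. Compare this prey with your intact-CH2 version on increasing 3-aminotriazole, from 0 to 200 mM. The gain can be large, but it is an extrapolation for flies, so check stickiness with a similarly shortened paralogue before screening.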